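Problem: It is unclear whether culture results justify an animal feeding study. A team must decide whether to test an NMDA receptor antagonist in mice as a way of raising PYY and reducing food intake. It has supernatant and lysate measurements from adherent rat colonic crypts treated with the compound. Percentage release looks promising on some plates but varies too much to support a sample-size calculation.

First establish whether the crypts stayed on the plates. If Mg²⁺ was omitted to unblock the receptors, they may have lifted rapidly, regardless of calcium or how well GLUTag cells tolerate that buffer. Release is calculated from amounts as 100 × supernatant / (supernatant + lysate), so losing half the lysate nearly doubles a small percentage. Repeat doubtful assays before committing animals.

1. Restore Mg²⁺ throughout washing and stimulation. Use 1.2 mM MgCl₂ with, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 10 HEPES and 1 glucose, plus 0.1% fatty-acid-free BSA and 10 µM glycine, at pH 7.4.

2. Justify any reduction with a pilot. Detachment is a single laboratory's observation, and these remedies need validation. Take spare wells through all handling with stimulations at 1.2, 0.6, 0.3 and 0.1 mM. Compare before-and-after counts of marked fields, LDH leakage, resting secretion and forskolin/IBMX responses. Accept the lowest level that behaves like 1.2 mM.

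3. Do not abandon the target over a null result alone. In neurons, the unblocked share is roughly 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), using mM and mV, or only 7% at 1.2 mM and −60 mV.

4. Where full Mg²⁺ is essential, try mild KCl depolarization, controlling for the secretion it causes. A tolerant line is another option if it expresses the subunits and PYY, which makes GLUTag a poor choice.

5. Retest the antagonist by itself and with agonist, piloting 10 and 300 µM glycine. Allow for increases or decreases, and use GluN1 knockdown to assess specificity.

6. Centrifuge supernatants, and record attachment and total PYY every time.

Base the animal decision only on effects seen with crypt numbers and total hormone preserved.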